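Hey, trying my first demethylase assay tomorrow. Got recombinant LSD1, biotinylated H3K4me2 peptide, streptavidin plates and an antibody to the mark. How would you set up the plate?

I'd make tomorrow an enzyme titration with a standard curve, running the reactions in tubes and capturing the peptide afterwards. You're measuring loss of signal, so the antibody readout must be in its linear range.

1. Check that the peptide has a free N-terminus, C-terminal biotin and about 21 residues or more. LSD1 works poorly on short or N-terminally blocked peptides.
2. Use 50 mM HEPES pH 7.5, 50 mM NaCl and 0.01% BSA. LSD1 normally comes with its FAD bound and needs no iron or 2-oxoglutarate.
3. Mix 0.5 µM peptide with a twofold LSD1 series from 200 nM down, using seven concentrations plus zero. Incubate at room temperature, taking samples at 20 and 60 minutes, and stop them by heating at 95 °C for 3 minutes.
4. Give columns 1 to 3 to standards running from 100% to 0% H3K4me2. Ideally, make up the balance with unmethylated biotinylated peptide, but plain dilutions will do.
5. Put the two time points in columns 4 to 9, in triplicate. Use columns 10 to 12 for no peptide, no primary antibody, boiled enzyme, and enzyme preincubated for 30 minutes with 500 µM tranylcypromine.
6. Dilute samples and standards to about 10 nM peptide, capture 100 µL per well for an hour, and wash three times with TBST.
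7. Add primary antibody for an hour, starting at 1:1,000 in TBST with 1% BSA. Wash, add HRP secondary for 45 minutes, wash again, develop with TMB, stop with acid and read at 450 nm.

If you have time today, run the standards against a few antibody dilutions. Too much peptide or antibody can saturate the signal and make active enzyme look dead.

For later experiments, choose conditions that remove about 20 to 30% of the mark. If that drop is hard to see, an H3K4me1 or unmethylated H3K4 antibody gives a rising signal, while a peroxide assay with Amplex Red is better for kinetics.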